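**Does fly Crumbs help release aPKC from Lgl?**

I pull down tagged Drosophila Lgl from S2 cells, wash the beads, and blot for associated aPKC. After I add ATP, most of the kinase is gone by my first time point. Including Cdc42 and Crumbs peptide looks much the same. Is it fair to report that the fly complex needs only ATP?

Not yet. Your washed kinase may be nucleotide-free, letting ATP bypass the slow ADP departure that these regulators appear to accelerate. Preload the beads with 10 µM ADP and 10 mM MgCl2, trying 10–15 minutes. At 16 °C, take time zero, add regulators, and immediately add 100 µM ATP. Sample over 15 minutes and compare early declines in kinase-to-bait signal against ATP alone.

This mechanism is inferred, so check it in your preparation. Loading should suppress release by ATP alone, and Cdc42 plus Crumbs should restore it.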